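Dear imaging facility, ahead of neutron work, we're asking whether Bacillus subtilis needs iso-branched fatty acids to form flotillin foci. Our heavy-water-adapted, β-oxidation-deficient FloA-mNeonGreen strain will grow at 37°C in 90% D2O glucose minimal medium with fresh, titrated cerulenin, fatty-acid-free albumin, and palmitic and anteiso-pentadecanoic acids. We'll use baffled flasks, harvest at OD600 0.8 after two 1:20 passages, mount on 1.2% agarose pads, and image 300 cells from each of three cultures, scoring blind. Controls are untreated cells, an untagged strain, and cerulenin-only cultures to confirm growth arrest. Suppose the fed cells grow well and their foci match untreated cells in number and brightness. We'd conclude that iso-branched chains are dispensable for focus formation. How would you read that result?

The conclusion depends on the imaged membranes actually lacking iso-branched chains, so the question is where such chains could still come from. Inheritance from the inoculum is a small risk. Two 1:20 passages, each regrown to similar density, dilute the original lipid roughly 400-fold. The medium is also an unlikely source, since it is defined and the albumin is fatty-acid-free. Nor should the supplements become iso chains, because elongation does not move a methyl branch relative to the tail end, and the β-oxidation defect limits their breakdown.

Continued synthesis is harder to dismiss. Cells growing on glucose still make the branched primers associated with valine and leucine metabolism, and cerulenin inhibits elongation without removing them. Arrest of the cerulenin-only culture shows that synthesis is too slow to sustain growth alone, which does not mean it has stopped. Once supplements provide most of the membrane, residual synthesis could contribute a minority of iso chains. Drug decay or resistant cells arising during passage could increase that share. Because flotillin foci occupy only part of the membrane, a modest pool might be enough, and normal foci are exactly what incomplete depletion would produce.

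The imaging is less worrying. The untagged strain covers autofluorescence, and heavy water affects fed and untreated cells alike. A brief stay on agarose should allow little lipid replacement.

The result would therefore be suggestive, with a real risk that iso chains remain. One addition is warranted: analyze fatty acid methyl esters by GC-MS from the phospholipids of washed cells taken at the imaging harvest, alongside untreated cells. Chains made in heavy water will be deuterated, so their identification must allow for shifted masses and retention times. If iso chains are essentially absent, it would be fairly safe to call them dispensable for FloA focus formation under these conditions, down to the stated detection limit.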